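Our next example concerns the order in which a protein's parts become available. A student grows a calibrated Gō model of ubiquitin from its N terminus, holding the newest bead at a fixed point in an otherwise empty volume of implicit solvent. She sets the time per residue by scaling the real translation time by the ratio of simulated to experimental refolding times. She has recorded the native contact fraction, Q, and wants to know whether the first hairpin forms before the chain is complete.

Should she worry that any early contacts were forced on the chain by the pace of growth? That worry belongs to simulations inside a ribosome tunnel. There, earlier residues must diffuse along a narrow passage to make room, and adding new ones too rapidly can push Q upward, seemingly through crowding.

But look at what surrounds her chain. There is only solvent. It can spread in any direction from its anchor, so there is no passage in which a backlog could develop. She has no escape time to measure and no reason to run crowding controls.

The ordinary reasoning therefore holds. Faster growth leaves less time for folding, which should lower Q or leave it alone, and her scaling already preserves the balance between folding and synthesis.

So she goes ahead. At each length she calculates the fraction of the hairpin's native contacts that are formed, averages over independent trajectories, and attaches standard errors. If that fraction becomes high before the last residue arrives, she reports early hairpin formation in her model.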